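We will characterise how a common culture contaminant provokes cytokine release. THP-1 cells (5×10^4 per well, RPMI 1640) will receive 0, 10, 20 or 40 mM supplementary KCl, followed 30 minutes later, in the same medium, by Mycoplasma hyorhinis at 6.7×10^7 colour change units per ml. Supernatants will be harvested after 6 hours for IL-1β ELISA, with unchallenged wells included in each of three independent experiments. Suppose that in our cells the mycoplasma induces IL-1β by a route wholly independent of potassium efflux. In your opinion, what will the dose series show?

Let's put numbers on the well. Assuming 200 µl, we have about 1.3×10^7 colour change units, or roughly 270 per cell, which is a strong stimulus. RPMI contains about 5 mM potassium, so our series is really 5, 15, 25 and 45 mM. The cells hold only about 7 nmol of potassium between them, against 1,000 nmol in unsupplemented medium, so they cannot shift those concentrations. The top dose would substantially inhibit efflux-dependent NLRP3 activation, but we have supposed that our route does not need efflux.

Could the salt act another way? Adding 40 mM KCl contributes roughly 75 mOsm to a background near 280, and moves the potassium equilibrium potential from about −87 to −30 mV. Cells will depolarise and initially shrink by up to a fifth. However, volume recovery takes minutes to tens of minutes, against our 30-minute lead and six-hour challenge. To fake convincing inhibition, this stress would have to suppress synthesis or release substantially, and monocytes generally retain both at 45 mM potassium. Strong osmotic triggering of IL-1β usually needs a larger increment, and unchallenged wells at each dose would reveal it.

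Could the salt instead weaken the mycoplasma? It has no wall, but this osmotic rise is mild, and its stimulatory lipoproteins are already present, so we do not depend on growth.

We should therefore see an essentially flat series, with IL-1β well above unchallenged levels and similar at 0, 10, 20 and 40 mM. A small shift at 40 mM is possible, but we would not expect progressive, strong suppression.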